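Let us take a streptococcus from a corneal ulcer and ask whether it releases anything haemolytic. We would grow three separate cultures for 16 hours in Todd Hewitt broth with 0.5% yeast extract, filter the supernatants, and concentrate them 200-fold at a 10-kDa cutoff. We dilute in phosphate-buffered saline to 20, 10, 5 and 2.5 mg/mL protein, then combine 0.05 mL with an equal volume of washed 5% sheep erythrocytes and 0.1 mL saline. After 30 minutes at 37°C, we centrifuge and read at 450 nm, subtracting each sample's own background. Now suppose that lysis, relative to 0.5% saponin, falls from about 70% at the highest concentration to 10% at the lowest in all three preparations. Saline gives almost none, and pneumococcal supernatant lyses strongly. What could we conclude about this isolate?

Consider what a lysin goes through here. It accumulates in warm, acidifying broth, passes through a filter that removes the bacteria, and waits in the concentrator. Oxidation, proteolysis and adsorption could all weaken it, but those losses would hide activity, and yours has plainly survived to meet the red cells.

Could something from the broth make the same journey and take the credit? You have no uninoculated broth control, and 200-fold concentration sounds severe. However, salts, lactic acid and most peptides pass through a 10-kDa membrane, so they stay near their original concentrations before being diluted in buffer and then fourfold in the assay. The red cell therefore sits in roughly isotonic, buffered fluid for its 30 minutes. Larger broth components are retained and may make up much of your measured protein, but this heat-sterilised medium is not ordinarily haemolytic, and it would need a substantial lysin of its own to give 70% lysis. That is unlikely, although identically concentrated sterile broth would be an easy confirmation. Its colour is already covered by your background subtraction.

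You can reasonably conclude that this isolate releases cell-free, dose-dependent haemolytic activity against sheep erythrocytes under these culture conditions. The agent is probably larger than 10 kDa or bound to something that is, with a protein the likeliest candidate. The result does not identify it, distinguish secretion from release by autolysis over 16 hours, or show that it contributed to the ulcer.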